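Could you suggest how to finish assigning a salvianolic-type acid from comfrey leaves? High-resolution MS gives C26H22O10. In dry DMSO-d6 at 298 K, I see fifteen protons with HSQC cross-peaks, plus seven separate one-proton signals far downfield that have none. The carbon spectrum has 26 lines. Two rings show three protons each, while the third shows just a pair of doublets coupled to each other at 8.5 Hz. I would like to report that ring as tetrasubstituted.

The natural first move is to read those doublets as adjacent protons on a tetrasubstituted ring, and here that is correct.

That reading becomes unsafe when an acid of this class has hydrogens unaccounted for or a coupling with no partner. Individual aromatic or oxymethine signals can broaden out of view in DMSO-d6, and one then adds a little D2O, recounts and, if necessary, records the correlation spectra warm. Your fifteen carbon-bound and seven exchangeable protons already give 22 − 15 − 7 = 0. All 26 carbons are visible as well. No hydrogen is left to be hidden, so those extra experiments are unnecessary.

Continue with the present sample at 298 K. Trace the spin systems by COSY and label the protonated carbons from your HSQC. Then record an ordinary HMBC to assign the quaternary carbons, place the substituents around the two-proton ring and join the units. Use NOESY if a connection remains ambiguous. Report the ring as tetrasubstituted, citing the mutual ortho coupling and the complete atom count.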